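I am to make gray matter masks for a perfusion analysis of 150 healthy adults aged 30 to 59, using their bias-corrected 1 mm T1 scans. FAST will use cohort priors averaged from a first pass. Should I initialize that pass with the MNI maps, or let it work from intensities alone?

One option builds an untested belief into every fit, and the estimates must then absorb whatever is wrong with it. Livestock geneticists risk this by treating DNA-based predictions as noiseless. Noise, probably from pedigree and genotype errors, should then drag down the predictions' estimated correlation with the real trait.

Here the belief is the MNI anatomy, and the gray-white boundary is what yields. FAST appears to err toward white, so my masks could omit real cortex.

Initialization alone is enough for MNI priors to cause bias, and a cohort average keeps some of it. I will take the second option, warp the prior-free partial volume maps to decade templates, and average each tissue. Then I will resegment with those age-matched priors guiding both initialization and final classification (`-A`, `-a`, `-P`).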